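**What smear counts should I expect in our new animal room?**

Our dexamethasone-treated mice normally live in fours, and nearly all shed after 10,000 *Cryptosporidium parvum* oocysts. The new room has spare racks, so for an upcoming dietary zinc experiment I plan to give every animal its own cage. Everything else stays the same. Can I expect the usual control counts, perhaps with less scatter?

No. Expect counts to fall several-fold to tens of times, with around a third or more of the mice negative on smears. Single housing does this in your model, though the reason is unsettled, and it may leave too little shedding to reveal any benefit of zinc.

You can get individual data by taking pellets straight from each grouped mouse on several days. Assign diets randomly to whole cages, use several per diet, and base both power and analysis on cages, because cagemates aren't independent. Keep your mice in fours.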